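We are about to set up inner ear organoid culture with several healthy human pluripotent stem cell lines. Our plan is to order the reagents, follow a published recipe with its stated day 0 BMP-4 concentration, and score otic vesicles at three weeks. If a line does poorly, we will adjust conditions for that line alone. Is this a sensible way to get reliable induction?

Calibrate your BMP-4 lot first. Healthy lines can share one dose, whereas a published concentration may be off by up to sixteenfold for your bottle. Give one line 0, 0.625, 1.25, 2.5, 5, 10 and 20 ng/mL. Aim for a day 3 outer epithelium near 36 µm, going higher if it is thicker and lower if thinner. Not all labs get the same results, so stain every dose on day 21 for CDH1, TFAP2A and SOX10. Take the dose with the best otic vesicle yield to your other lines, and confirm it there by staining.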